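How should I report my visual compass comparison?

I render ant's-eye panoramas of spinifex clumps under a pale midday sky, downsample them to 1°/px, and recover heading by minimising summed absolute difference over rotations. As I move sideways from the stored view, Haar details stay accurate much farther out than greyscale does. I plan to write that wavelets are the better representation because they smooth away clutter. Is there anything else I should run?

Run pixels again with the sky set to zero. Haar details already turn uniform sky into zeros, so your comparison mixes feature extraction with sky removal. Raw greyscale is probably dominated by sky-versus-plant differences, which make it align the nearby silhouettes that move most.

Take the sky mask from your renderer and zero those pixels in both stored and current views, keeping all other intensities. Check that this reduces sky-to-terrain contrast. Make it your main baseline, with raw greyscale alongside. At 1°/px, this can move pixels from roughly worst to level with edges and ahead of wavelets.

Compare at 0.5, 1, 2 and 4°/px. Count errors above 22.5° as failures, report the displacement at which 10% of locations fail, and check other error thresholds. If wavelets beat only raw greyscale, you cannot claim that they are better than intensities.

I would also drop the smoothing explanation. Expect any advantage near 0.5°/px, where fine detail emphasises distant, stable vegetation. Evidence for these rankings is narrow, so let your rerun decide.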